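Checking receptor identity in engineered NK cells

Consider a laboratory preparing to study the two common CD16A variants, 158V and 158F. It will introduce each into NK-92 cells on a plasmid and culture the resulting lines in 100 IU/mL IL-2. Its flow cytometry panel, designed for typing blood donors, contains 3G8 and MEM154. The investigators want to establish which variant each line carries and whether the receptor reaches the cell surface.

The important detail is that a panel designed for donor cells is being applied to transfectants. MEM154 can resolve genotypes on fresh NK cells, but transfected NK-92 cells bind little of it even when expressing V, probably owing to their lower receptor density. The variants separate poorly, so a 3G8-positive, MEM154-dim line need not be F, however well the panel performs on blood. Determine the variant by sequencing codon 158 in the construct or cellular cDNA, and use 3G8, which detects both forms, to confirm that the receptor is on the surface.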